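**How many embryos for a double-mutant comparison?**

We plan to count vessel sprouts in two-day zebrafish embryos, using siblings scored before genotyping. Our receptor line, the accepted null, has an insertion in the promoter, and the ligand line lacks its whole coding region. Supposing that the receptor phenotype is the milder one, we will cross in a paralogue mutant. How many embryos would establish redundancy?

**Best answer**

Scoring bias is the usual worry, but counting before genotyping covers that. My concern is that something turned down is being counted as gone, when a small remainder can do considerable work. In yeast, a potent enzyme can inhibit growth with its promoter repressed, probably through leak. Your promoter might likewise supply enough receptor to soften the phenotype and mimic redundancy.

No sample size fixes that, because genes in either the same or a parallel pathway can enhance a partial allele. Fly draper Δ5, long called null, retains protein and mostly prunes its axons normally, while a coding null is fully penetrant.

Check your line by blotting embryos at the sprouting stage. Obtain a coding deletion, verify protein loss, and score it beside the insertion, ligand mutant and wild type. If it remains milder than the ligand mutant, use its mean and variance to size the double-mutant experiment.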